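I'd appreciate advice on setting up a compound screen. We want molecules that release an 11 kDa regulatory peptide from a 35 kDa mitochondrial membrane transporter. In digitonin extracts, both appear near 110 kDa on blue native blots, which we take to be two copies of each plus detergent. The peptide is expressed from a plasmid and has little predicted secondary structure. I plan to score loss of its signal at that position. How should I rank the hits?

Establish that the signal represents bound peptide before you rank anything. A disordered peptide can carry its complex far above the summed mass, and can also form oligomers that happen to run with the transporter. Meanwhile, lipid and detergent can make a small monomeric transporter appear several times its mass. Your screen could end up rewarding compounds that merely disperse peptide oligomers.

Here is the plan I would follow.

1. Include free transporter, free peptide, oligomers of either, and the possible mixed complexes among your candidates.
2. Titrate each purified component by itself on native and SDS gels. Suspect self-assembly if a native ladder becomes a single denatured band.
3. Put most of your effort into standards. Reconstitute the complexes, verify what they contain, and hold them on ice. Load them beside your samples with the same digitonin concentration and lipid content, or spike them into extract. Treat free transporter identically, since its apparent mass can roughly double between purified and extract conditions.
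4. Blot from well to dye front for both components, looking for the purified peptide's ladder in cells. Eliminate a candidate only if its standard still runs elsewhere after matching or spiking.
5. Compare knockouts with rescued lines, measuring expression in each. Peptide remaining at 110 kDa without transporter is probably independent of it, and your plasmid may be encouraging oligomers.
6. Test co-immunoprecipitation in the same lines. Recovery should follow whichever band you intend to score.

Then rank compounds by loss of the band supported by both migration and binding, relative to vehicle and normalized for loading. Depict other signals as separate species, and flag what is inferred, since a matching position does not prove identity.

Experience with these shifts differs from lab to lab, and your peptide may behave normally. Find out with a pilot under your exact screening conditions.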